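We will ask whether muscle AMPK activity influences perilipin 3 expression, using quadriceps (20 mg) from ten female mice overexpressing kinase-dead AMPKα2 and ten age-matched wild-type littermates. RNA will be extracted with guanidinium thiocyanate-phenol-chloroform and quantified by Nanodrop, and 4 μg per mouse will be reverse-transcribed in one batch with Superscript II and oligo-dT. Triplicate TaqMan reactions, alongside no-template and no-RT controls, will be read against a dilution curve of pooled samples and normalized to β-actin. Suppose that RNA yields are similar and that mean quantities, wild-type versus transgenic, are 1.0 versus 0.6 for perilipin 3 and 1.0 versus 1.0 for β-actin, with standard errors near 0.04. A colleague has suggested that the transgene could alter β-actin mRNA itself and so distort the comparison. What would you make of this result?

If this result were wrong despite clean controls, the place to look would be normalization, since no-template and no-RT wells cannot reveal a shifting reference gene. Your colleague's concern is reasonable, because AMPK loss could remodel muscle. To create the whole difference, however, β-actin would have to rise about 1.7-fold in the transgenics. You measured it from equal RNA inputs, reverse-transcribed together, and found a ratio of 1.0, with a rough 95% interval of 0.9 to 1.1. Perilipin 3 is also down 40% before any normalization.

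A real rise in β-actin could still be hidden if the transgenic samples yielded less cDNA per microgram, through degradation or phenol carryover inflating the Nanodrop reading. That would require a genotype-specific loss of about 40%, almost exactly cancelled by increased β-actin expression. With similar yields and the same processing, this coincidence is unlikely.

I would take the result as it stands: perilipin 3 mRNA is about 40% lower in kinase-dead quadriceps, and β-actin is a suitable reference here. Report the unnormalized β-actin values to answer your colleague. The finding supports a role for AMPK activity in maintaining perilipin 3 transcript levels, although it does not establish direct regulation or a change in protein.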